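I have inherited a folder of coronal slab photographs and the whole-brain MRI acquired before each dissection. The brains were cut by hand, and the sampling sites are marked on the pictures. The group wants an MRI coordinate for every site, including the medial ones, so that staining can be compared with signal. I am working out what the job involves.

A quick fit of one curved sheet per photograph could put the medial samples at the wrong depth. The fissure changes width on the bench, and the hemispheres probably slip lengthwise past each other, creating a jump that a smooth sheet cannot follow. Stretching within the plane would only distort the wrong anatomy.

So I need left and right 3D MRI masks and a complete registration for each. I will compare the grayscale photograph, reduced to MRI resolution, with the scan using modality independent neighborhood descriptors (MIND). I will fit a rigid pose, an affine transformation, and then in-plane shifts at about 32 control points. Last, I will free all three displacement components together, so that depth can replace false sideways corrections. A 3 mm cap would be too tight, since tissue can lie 6 to 7 mm out of plane.

Then I will combine the mappings as T = wT_left + (1 − w)T_right. Tapering w smoothly from one to zero across the midline is sensible but untested, so I must check callosal alignment, folding and independent landmarks.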